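To map DNA finely, microscopists acidify fixed nuclei so that dye molecules flash. Done abruptly, this shrinks the nuclei, for unknown reasons, and the DNA seems more crowded than it was.

Fly neurobiologists fix brains to examine clock neurons. The branches survive, but their finest protrusions vanish, probably because thin membranes are poorly stabilised. In both cases, preparation alters the geometry being measured and still leaves a convincing picture.

**Exercise.**

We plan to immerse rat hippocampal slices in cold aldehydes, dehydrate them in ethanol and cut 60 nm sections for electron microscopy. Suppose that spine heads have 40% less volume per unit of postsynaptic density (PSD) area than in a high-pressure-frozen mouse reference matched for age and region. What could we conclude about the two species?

**Solution.** The groups differ in processing, which can reshape soft material while sparing its sturdier neighbours. Heads might contract like the nuclei while PSDs persist like the branches, creating a false species difference. Unlike lost protrusions, however, shrunken heads may be rescaled.

In immersion-fixed, dehydrated mouse cortex, heads can shrink while PSDs keep their size. Laboratories disagree, and for rat hippocampus this is only a suspicion. Divide tissue from the same rats between chemical processing and high-pressure freezing, and calibrate each structure separately. The starting factors to test are ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs.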